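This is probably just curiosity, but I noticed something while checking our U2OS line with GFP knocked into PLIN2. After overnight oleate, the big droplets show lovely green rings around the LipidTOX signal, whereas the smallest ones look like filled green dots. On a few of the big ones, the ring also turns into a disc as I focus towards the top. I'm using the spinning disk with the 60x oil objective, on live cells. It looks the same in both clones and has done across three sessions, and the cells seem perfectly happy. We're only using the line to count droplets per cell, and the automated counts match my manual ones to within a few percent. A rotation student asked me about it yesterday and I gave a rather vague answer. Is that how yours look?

That's just how PLIN2 should look, and nothing is wrong. It coats the droplet surface, so you're imaging a thin fluorescent shell, which explains all three appearances:

1. Big droplets show rings because the optical section cuts through the middle, with the shell at the edge and unlabelled neutral lipid inside.
2. Near the top, the section grazes the cap of the shell, so the ring closes into a disc.
3. Small droplets look filled because your resolution is roughly 250 nm laterally and 600 to 800 nm axially. Below about half a micron across, opposite sides blur together, and the top and bottom contribute signal to the centre.

For the student, try slicing an orange. A cut through the middle gives a ring of peel, while a slice off the top is nearly all peel. A tiny orange fits entirely within one slice, and blur hides the hole. Stepping through a z-stack of one big droplet makes the point nicely.

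With both clones agreeing and your automated counts matching the manual ones, I'd carry on counting exactly as you are.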